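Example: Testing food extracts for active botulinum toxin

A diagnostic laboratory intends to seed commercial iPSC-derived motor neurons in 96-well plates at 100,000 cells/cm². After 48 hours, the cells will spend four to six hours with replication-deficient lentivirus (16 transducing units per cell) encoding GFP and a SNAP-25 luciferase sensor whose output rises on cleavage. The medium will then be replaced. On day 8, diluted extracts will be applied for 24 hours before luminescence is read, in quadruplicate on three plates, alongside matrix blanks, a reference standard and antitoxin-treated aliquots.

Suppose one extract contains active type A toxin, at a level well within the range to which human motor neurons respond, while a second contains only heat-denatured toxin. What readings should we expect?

A signal requires toxin to bind the neurons, enter them and deliver a working protease to the sensor. Heat denaturation abolishes these functions, even if the protein remains detectable by an immunoassay.

One concern is that transduction might kill motor neurons or change their identity. To produce a false negative, it would have to remove most of the toxin-responsive, sensor-bearing cells. That is unlikely after a brief exposure of already committed neurons at this dose, followed by several days of recovery. Moderate losses would affect samples and standards alike, and a responding reference standard would directly confirm that the cells remain competent.

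Food components could also harm cells or alter luminescence. Dilution and matrix blanks limit this risk, while the antitoxin aliquot tests specificity in the very same extract. Ordinary food proteases have little access to a cytosolic sensor.

The active type A extract should therefore give luminescence clearly above its matrix blank, declining with dilution once below saturation and returning to near blank with the matching antitoxin. The heat-denatured extract should read at about blank level, with or without antitoxin.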